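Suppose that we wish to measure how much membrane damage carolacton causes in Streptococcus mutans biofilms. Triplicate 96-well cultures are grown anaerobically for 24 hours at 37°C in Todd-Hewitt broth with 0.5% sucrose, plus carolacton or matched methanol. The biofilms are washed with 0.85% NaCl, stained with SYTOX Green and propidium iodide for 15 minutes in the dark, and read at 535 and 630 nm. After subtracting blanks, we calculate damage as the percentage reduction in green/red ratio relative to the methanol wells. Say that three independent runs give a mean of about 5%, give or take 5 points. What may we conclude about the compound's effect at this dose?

The first thing to check is what each colour reports. A green/red ratio measures membrane damage when the green dye enters all cells and the red dye enters only damaged ones, as with SYTO 9 and propidium iodide. Damage then raises the red signal and lowers the green, partly because propidium displaces SYTO 9 from DNA.

SYTOX Green, however, is excluded by intact membranes, just as propidium iodide is. Both of your dyes therefore stain the same material, namely permeabilised cells and extracellular DNA, while intact cells contribute little to either channel. If carolacton doubled the number of damaged cells, both signals would roughly double and the ratio would barely move. Competition between the dyes or differences in their entry could shift it a little, but that shift would not measure the damaged fraction. You would expect a value near zero whether the compound did nothing or damaged much of the biofilm.

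The separate blank-subtracted intensities may still be informative, since a rise in both over the methanol wells would suggest damage. They also depend on how much biofilm grew and survived washing, though. Carolacton could change that enough to hide or exaggerate an effect, so you would need an independent measure of biomass.

The 5% result therefore tells us essentially nothing about membrane damage at this dose, and in particular it does not show that the compound is inactive. Check whether the reagent really was SYTOX Green, and if so, repeat the experiment with SYTO 9 and propidium iodide. Include isopropanol-killed biofilms to confirm that the ratio falls substantially, and known mixtures of live and killed cells if you want to estimate a damaged fraction. Killed controls stained with your present pair should brighten in both channels with comparatively little change in ratio.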